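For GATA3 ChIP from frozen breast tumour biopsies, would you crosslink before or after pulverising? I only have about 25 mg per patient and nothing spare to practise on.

I'd pulverise first, keeping everything frozen, then thaw the powder directly into fixative. Small fragments fix evenly, and GATA3 has little time to dissociate. I'd also double crosslink, since DSG generally improves recovery of factors at ER-associated enhancers.

- Crush in a liquid nitrogen-chilled bag or tube, as a mortar loses too much.
- Fix in 1 ml of fresh 2 mM DSG in PBS for 25 minutes at room temperature, then add formaldehyde to 1% for another 15 to 20 minutes.
- Quench with 125 mM glycine for 5 minutes and wash twice in cold PBS with protease inhibitors, using low-bind tubes.
- Lyse and sonicate to 200 to 500 bp, checking a small decrosslinked aliquot before adding cycles.
- Keep 5% as input and use the rest in one overnight IP with about 5 µg of ChIP-validated antibody.

If the biopsies are thin cores or embedded in OCT, cut 30 µm cryosections and fix those instead. You lose less and can check tumour content on an adjacent H&E.

You can make practice material from snap-frozen MCF-7 pellets or, better for shearing, 25 mg pieces of surplus ER-positive xenograft. Confirm enrichment by qPCR at known GATA3 sites against a negative region, then run one biopsy before committing the rest.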